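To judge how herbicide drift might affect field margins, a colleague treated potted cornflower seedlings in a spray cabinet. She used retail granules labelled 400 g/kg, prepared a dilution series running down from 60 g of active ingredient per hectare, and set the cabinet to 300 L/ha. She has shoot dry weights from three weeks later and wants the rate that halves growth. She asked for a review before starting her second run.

The main gap is that nobody has measured what the granules contain. A commercial pesticide can fall about a quarter below its declared strength or exceed it by more than a third, which can easily outweigh the error of a calibrated cabinet. All dilutions shift together, so the curve still looks convincing. Strong granules would exaggerate the herbicide's potency, and weak ones would understate the risk. Information on such discrepancies is sparse, so she needs a result for her own pack.

1. Before spraying again, she should have three representative portions assayed against a certified standard by validated liquid or gas chromatography. She should check recovery and agreement among portions, and repeat any unexpected result.

2. She should weigh product according to mass (g) = 1000 × rate (g/ha) × batch volume (L) ÷ [deposit (L/ha) × measured content (g/kg)]. One litre of her top treatment takes 0.50 g at the labelled strength, but would take 0.40 g if the content were 500 g/kg.

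3. She should draw a sample from each stirred solution as it enters the sprayer and have it analysed. A mismatch points to settling, degradation, or a preparation or assay error. Samples that must wait should be frozen beside spiked stability controls.

4. She should spray preweighed discs before, during and after each series, reweighing them before they dry. For a dilute aqueous spray, 1 mg/cm² is about 1 µL/cm², or 100 L/ha.

5. She should fit shoot weight against delivered g/ha, found by multiplying measured g/L by measured L/ha, and check that these rates span the drift exposure of interest.

Without access to analysis, she should seek a certificate for that lot, describe the rates as nominal and include a higher one. The assay would matter less if she reported only amounts of formulated product, or if expected drift were far below any damaging rate.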